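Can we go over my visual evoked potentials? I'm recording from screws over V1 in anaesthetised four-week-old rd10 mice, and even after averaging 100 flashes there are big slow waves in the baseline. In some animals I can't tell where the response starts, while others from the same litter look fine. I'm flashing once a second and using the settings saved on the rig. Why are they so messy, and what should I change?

My best bet is anaesthetic slow waves or burst suppression, which vary between littermates and can swamp the weakened rd10 response. Averaging 100 sweeps only reduces them tenfold. Record two minutes without flashes in a messy animal, then work through these:

1. Large, irregular waves or bursts separated by flat stretches suggest anaesthesia. Use the lightest adequate dose, hold the mouse at 37°C, and record at a fixed time after induction.
2. A steady rhythm around 3-7 Hz could be the degenerating retina's own oscillation. Regular flashes can entrain it, so randomise the interval between 2 and 4 seconds, which also allows more recovery.
3. Slow drift suggests filtering or poor contact. Check the saved settings, start with 1-100 Hz, and make sure the screws and reference are firm and dry. Higher high-pass cutoffs distort the response.
4. Waves that follow breathing suggest movement, so secure the head and leads.

Next time, dark-adapt overnight, dilate the pupils and save 200-300 individual sweeps with 200 ms of baseline. Overlay odd and even averages and compare them with a run with the flash covered, since a real response repeats and needs light.

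If onset is still unclear, measure RMS amplitude in a fixed window set from wild types. Keep the weak responders, because degeneration varies even within litters.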